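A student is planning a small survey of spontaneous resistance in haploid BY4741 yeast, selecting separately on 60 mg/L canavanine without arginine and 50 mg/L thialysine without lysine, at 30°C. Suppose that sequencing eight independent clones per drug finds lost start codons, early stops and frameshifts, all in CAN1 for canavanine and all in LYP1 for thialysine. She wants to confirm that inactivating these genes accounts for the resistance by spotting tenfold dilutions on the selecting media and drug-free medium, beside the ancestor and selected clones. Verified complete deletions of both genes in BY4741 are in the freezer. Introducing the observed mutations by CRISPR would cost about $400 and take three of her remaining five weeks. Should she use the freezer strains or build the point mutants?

The claim to be tested is that losing gene function accounts for resistance, so the choice depends on whether a complete deletion fairly represents the recovered alleles. It might not if they were missense changes that altered transport specificity. Lost starts, early stops and frameshifts, however, are all expected to abolish function. Can1 imports canavanine and Lyp1 imports thialysine, so their loss explains resistance directly. An occasional allele could retain some activity through downstream initiation or readthrough, but rebuilding it would characterize that allele without testing inactivation any better.

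A deletion also removes more DNA than a point mutation and usually introduces a marker, either of which could affect growth. Neither is a credible source of strong resistance to the particular drug that the missing permease carries, and a general growth difference would show on the drug-free plates. Strain background is already matched. BY4741 requires histidine, leucine, methionine and uracil but makes its own arginine and lysine, so neither deletion should prevent growth on these dropout media.

The selected clones, unlike the freezer strains, have been through drug selection and could carry additional mutations. Yet eight independent disruptions of the expected gene for each drug leave little reason to suspect another cause. The planned dilution series also addresses this, since a clone growing clearly better on the drug than its matching deletion would suggest an extra contribution. Reconstructed point mutants would supply essentially the same comparison for $400 and three of the five remaining weeks.

She should use the freezer deletions and run the spotting as planned. Confidence in this choice is high, and deletions that grow like the selected clones where the ancestor fails will show that inactivation is sufficient for resistance at these concentrations.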